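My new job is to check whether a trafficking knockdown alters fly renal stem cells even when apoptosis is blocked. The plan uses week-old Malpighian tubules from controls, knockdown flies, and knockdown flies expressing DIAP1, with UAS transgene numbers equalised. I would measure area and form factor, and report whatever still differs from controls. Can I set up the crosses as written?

Dilution of Gal4 would be the usual worry, but the transgene numbers are balanced. I am less sure that the groups will match in everything else that affects my score. Where they don't, a side trait gets reported as the trait of interest. Psychologists meet this when a score for learning to ignore distractors partly measures how distractible someone was to begin with.

My side trait could be size. In the neighbouring midgut, DIAP1 alone can enlarge stem cells, for no known reason, and larger cells are more convoluted across genotypes. I can only suspect this in tubules, but it would make me overstate what persists.

I'll add a DIAP1-only cross and use its area distribution as my baseline for enlargement. Then I'll plot form factor against area for all four genotypes. If sizes differ and shape tracks them, I'll test knockdown plus DIAP1 against DIAP1 alone among similarly sized cells, taking one median per fly.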